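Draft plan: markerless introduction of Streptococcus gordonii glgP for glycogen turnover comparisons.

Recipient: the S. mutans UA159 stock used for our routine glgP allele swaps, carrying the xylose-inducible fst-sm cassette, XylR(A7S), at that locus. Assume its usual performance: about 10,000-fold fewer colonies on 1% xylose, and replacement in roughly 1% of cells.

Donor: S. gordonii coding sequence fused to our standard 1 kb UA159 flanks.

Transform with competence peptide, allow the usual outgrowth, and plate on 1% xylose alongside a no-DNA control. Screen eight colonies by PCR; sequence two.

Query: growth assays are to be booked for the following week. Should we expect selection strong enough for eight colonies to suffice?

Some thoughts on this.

I'll start with the ratio of true replacements to escapers. Replacement in 1% of cells gives about one desired colony per hundred cells plated, while escape gives about one per ten thousand. That is roughly a hundred to one, so about 99% of colonies on xylose should be replacements if the usual performance carries over.

Could the foreign sequence spoil that? Divergence between S. gordonii and S. mutans would matter if recombination had to occur within glgP, but the crossovers use the standard UA159 flanks. The coding sequence simply travels between them. Natural transformation also brings DNA in as a single strand, which makes restriction a limited concern. Even if the insert lowered replacement tenfold, about nine colonies in ten would still be correct.

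Next I wonder whether the new allele could interfere with selection. Killing depends on xylose inducing the toxin, and a successful replacement removes the toxin gene. I see no good reason for a different glycogen phosphorylase to alter that. Poor function of the enzyme might change glycogen turnover, but it should not prevent colony formation on ordinary rich medium. Residual toxin or unsegregated chromosomes could cost some transformants, although the usual outgrowth is already reflected in the stated yield.

Finally, the stock could contain an unusually large population of cassette mutants. It is the same stock used routinely at this locus, however, and the control without DNA would reveal that problem before any screening.

I am confident that eight colonies should suffice, with most or all expected to be correct. I would go ahead as written, sequence two, and book the growth assays for the following week.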